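Manganese-enhanced MRI is meant to reveal where a brain region sends its nerve fibres. After a tiny injection into mouse cortex, some targets light up within hours and dim by the following day, probably because clearance continues as the supply dwindles. Scanning only then makes those targets look minor.

More generally, a tracer reading shows the balance of gains and losses, and that balance can turn during a long wait.

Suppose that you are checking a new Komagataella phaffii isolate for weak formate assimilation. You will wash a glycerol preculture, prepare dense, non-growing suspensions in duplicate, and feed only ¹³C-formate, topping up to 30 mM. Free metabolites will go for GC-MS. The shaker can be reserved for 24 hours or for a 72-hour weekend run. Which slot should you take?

Metabolite pools, like those brain targets, lose tracer when delivery falters. Here enrichment falls by 72 hours, except in methionine, probably because the cells run short of energy and unlabelled biomass carbon replaces the label. The weekend run could make a capable isolate seem inactive. There is one practical difference from the emptying injection site: this decline occurs with tracer still being supplied, so a well-fed flask is no assurance. Follow its consumption instead.

1. Reserve the 24-hour slot, treating that time as approximate.
2. Run matching cultures on unlabelled formate.
3. Measure residual formate at each top-up, every 5 to 12 hours, and calculate consumption per hour and unit of cell density.
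4. Harvest at 24 hours, or immediately if that rate drops sharply beforehand.
5. Accept labelling when the unlabelled (M+0) fraction falls below the controls by more than both measurement error and replicate scatter.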